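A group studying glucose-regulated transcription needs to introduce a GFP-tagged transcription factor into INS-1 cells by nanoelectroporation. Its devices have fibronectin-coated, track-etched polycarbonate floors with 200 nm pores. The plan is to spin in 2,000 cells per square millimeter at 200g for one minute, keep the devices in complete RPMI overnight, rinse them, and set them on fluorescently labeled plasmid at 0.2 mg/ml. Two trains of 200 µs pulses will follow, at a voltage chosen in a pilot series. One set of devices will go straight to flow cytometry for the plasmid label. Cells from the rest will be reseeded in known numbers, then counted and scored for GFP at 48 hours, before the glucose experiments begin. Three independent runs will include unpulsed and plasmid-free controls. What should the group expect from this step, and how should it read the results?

Delivery to a useful fraction of the cells is likely, although the exact efficiency cannot be predicted from these settings. At 2,000 cells per square millimeter, each cell has about 500 square micrometers available, comfortably more than an INS-1 cell covers. Crowding should therefore be minor, apart from the clumps this line tends to form. The brief spin is gentle, and a night on fibronectin should give the close contact that focuses the field at the pores. A supercoiled plasmid can be driven through a 200 nm channel, while the pilot series addresses the main uncertainty, the balance between delivery and injury.

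The immediate flow measurement carries the greatest risk of overinterpretation. Pulses can drive DNA against the membrane and leave it bound there, which unpulsed controls will not fully reproduce, and even internalized plasmid may never reach the nucleus. Labeling may also reduce transcription from the plasmid. These effects would matter if label were the only endpoint, but GFP at 48 hours independently reports whether the protein is made.

Selective death could likewise flatter the result, since a high GFP percentage might describe only a few survivors. Reseeding known numbers and counting again should expose substantial delayed loss, although those counts combine survival, attachment and proliferation. Comparison of pulsed, plasmid-free cells with unpulsed cells estimates the cost of pulsing, and any further deficit points to the DNA or the expressed factor. Plasmid-free cells also establish the autofluorescence threshold.

The group should proceed as planned, expecting the label-positive fraction to exceed the GFP-positive fraction, possibly by a wide margin. Label should be read as plasmid association, GFP as successful expression, and the 48-hour counts as net recovery. If all three runs yield enough GFP-positive cells with recovery near that of the controls, the step has done its job and the glucose experiments can begin.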